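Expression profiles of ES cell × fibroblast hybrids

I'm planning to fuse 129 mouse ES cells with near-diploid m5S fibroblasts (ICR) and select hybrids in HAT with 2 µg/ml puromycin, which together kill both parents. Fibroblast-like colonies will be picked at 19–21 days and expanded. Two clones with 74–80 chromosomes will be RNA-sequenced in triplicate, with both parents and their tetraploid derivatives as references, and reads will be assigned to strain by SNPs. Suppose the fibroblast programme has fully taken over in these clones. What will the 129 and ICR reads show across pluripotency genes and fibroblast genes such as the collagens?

The useful feature of your design is that the SNPs separate two genomes sharing one nucleus. If the fibroblast regulators have taken over, they should act on both, silencing the ES-derived pluripotency genes and activating the ES-derived fibroblast genes.

Working backwards from a misleading result, I would first suspect chromosome composition. A count of 74–80 doesn't establish that every 129 chromosome is present, and a lost copy would look like a gene that had failed to activate. To change the overall picture, though, much of the 129 genome would have to be replaced by extra ICR chromosomes. That is unlikely in doubly selected, near-tetraploid clones. Individual losses are plausible, but they would appear as chromosome-wide shifts in allelic ratio, including at housekeeping genes, so your own reads will reveal them. The same check would expose a tetraploid fibroblast that had escaped selection.

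The other candidate is read assignment. ICR is outbred and shares many variants with 129, so some genes will lack informative SNPs, and mapping can favour one allele. Since you are sequencing both actual parents, you can validate the SNPs in transcripts each expresses, using genomic DNA for any important gene silent in one. Residual bias might shift ratios modestly, but it would not turn broad activation into silence.

You should therefore see almost no reads from either strain at Pou5f1, Nanog, Esrrb and similar pluripotency genes, with allelic ratios there being meaningless because counts are so low. Col1a1, Col1a2 and other genes expressed by m5S should be strongly transcribed from both the 129 and ICR alleles, roughly in proportion to copy number, with some gene-specific skew. Overall, the clones should resemble the diploid and tetraploid fibroblasts. The 129 collagen reads are the key evidence that the ES genome has adopted the fibroblast programme.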